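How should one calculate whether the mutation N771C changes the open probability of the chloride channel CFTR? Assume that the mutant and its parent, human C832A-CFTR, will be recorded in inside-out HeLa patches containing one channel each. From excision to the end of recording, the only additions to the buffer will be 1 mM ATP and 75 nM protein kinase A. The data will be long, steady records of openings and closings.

A single channel carries current i when open and none when closed. If it is open for a total time t in a record of length T, its mean leak-subtracted current is I = i × t/T. Its open probability is thus P = t/T = I/i. Comparing I alone would confuse gating with conductance, so the mutation's effect on gating is P(mutant)/P(parent).

An additional term enters when patches are exposed to a cysteine-modifying reagent, because the parent can change too. In excised HeLa patches, MTSET multiplies C832A-CFTR current by two to three, and 50 µM MTSES removes much of it for good. That response varies between laboratories, so users of those reagents must measure it in their own parent and judge mutants against it.

Here the channels encounter only ATP and kinase. Whatever those reagents act on, their contribution is zero when they are absent, and the ratio needs no further control. Calculate P for each patch, compare the two groups, and attribute a clear difference to N771C.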